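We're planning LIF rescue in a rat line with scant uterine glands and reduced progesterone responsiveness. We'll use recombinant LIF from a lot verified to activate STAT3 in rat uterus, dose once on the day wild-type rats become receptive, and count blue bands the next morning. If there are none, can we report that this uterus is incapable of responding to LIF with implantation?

Best answer: People will ask whether the protein works in rats, but your STAT3 verification covers that. My concern is the single test of a compromised animal on a date chosen from normal ones. Slower cases fail such tests even when they could succeed. In phage selection, rare sugar binders can stay undetectable after the usual few rounds and emerge with more, possibly because they bind weakly.

Your rats may likewise need longer for progesterone to prime the lining. If so, you'd publish a delay as a permanent defect.

You could report only that LIF failed on that day. In one similar mouse line, it fails on the standard day 4 and restores attachment on day 5. For rats that remains a suspicion, so follow progesterone targets such as Ihh for several days. If they recover, dose then, with vehicle controls. If they never do, waiting is unlikely to help. Should rescued sites decidualize badly, test extended priming through diapause, using ovariectomy and daily progesterone followed by estradiol plus LIF.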